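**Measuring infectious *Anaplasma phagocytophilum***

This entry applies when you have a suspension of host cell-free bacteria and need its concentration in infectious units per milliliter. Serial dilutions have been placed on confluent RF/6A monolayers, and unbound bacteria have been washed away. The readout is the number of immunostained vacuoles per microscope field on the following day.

1. Incubate without antibiotics for 16 h after inoculation, so vacuoles become countable.
2. Then add chloramphenicol to 105 µM and keep it present. This prevents exocytosis, which starts near 18 h, removes primary vacuoles, and seeds secondary ones.
3. Fix at 24–26 h and count each vacuole as one infectious unit, because vacuoles do not fuse.
4. Repeat any untreated titration, because it can read severalfold low and cannot be reliably corrected.
5. For new strains, whose timing may differ, test hourly supernatants on fresh cells and treat two hours before infectivity appears.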